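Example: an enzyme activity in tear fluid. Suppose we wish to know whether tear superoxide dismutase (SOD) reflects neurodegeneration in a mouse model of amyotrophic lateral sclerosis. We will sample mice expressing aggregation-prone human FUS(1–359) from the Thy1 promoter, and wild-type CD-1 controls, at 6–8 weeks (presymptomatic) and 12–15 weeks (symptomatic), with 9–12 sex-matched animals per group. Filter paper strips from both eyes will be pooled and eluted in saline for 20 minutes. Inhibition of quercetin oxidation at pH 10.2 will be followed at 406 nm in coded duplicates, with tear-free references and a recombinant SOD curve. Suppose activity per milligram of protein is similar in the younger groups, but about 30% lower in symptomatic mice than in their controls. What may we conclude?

We may conclude that, provided the difference is statistically supported, reduced tear SOD activity accompanies symptomatic disease in this model. It is a candidate marker of that stage, with no sign of presymptomatic value.

One might wonder whether transgenic FUS alters tears directly by acting in the eye. The Thy1 promoter used in such mice drives mainly neuronal expression, so expression in the secretory cells of the tear gland is unlikely to be substantial. Retinal neurons may express it, but they do not secrete tears. Moreover, the transgene is already active at 6–8 weeks, when SOD activity is normal. A local artefact would have to stay silent and then emerge alongside the motor symptoms, which is possible but a less economical explanation.

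The matched controls account for age and sex, normalising to protein allows for differences in the amount collected, and the references and standard curve put coded samples on a common scale. The roughly 30% fall can therefore be reported as associated with the neurodegenerative stage, although its mechanism remains undetermined.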